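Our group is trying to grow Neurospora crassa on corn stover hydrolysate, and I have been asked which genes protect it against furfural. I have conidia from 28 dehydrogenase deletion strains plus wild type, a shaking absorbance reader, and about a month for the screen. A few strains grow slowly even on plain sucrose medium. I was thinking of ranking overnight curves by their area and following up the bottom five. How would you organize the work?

That ranking could label a protective gene as irrelevant. A deletion may grow just like wild type in furfural-containing wells yet spread much more slowly on furfural agar. Curve area also blends lag with inhibition, and your naturally slow strains could fill the bottom five. Put all 28 through both formats before eliminating any.

1. Expose wild type to 0, 15, 30 and 60 mM furfural in each format. Select one moderate and one strong concentration for each, because some defects emerge at only one. Use sucrose throughout.
2. Spot equal numbers of conidia on treated and untreated agar, with three independent replicates and wild type in every run.
3. Measure colony radii repeatedly for several days. Even wild type may sit still for close to two days at 60 mM, so keep apparently empty plates. Record the wait, and fit extension rates only once growth begins.
4. Compute S = (mutant treated rate / mutant untreated rate) / (wild-type treated rate / wild-type untreated rate). Values under one indicate sensitivity beyond ordinary slow growth.
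5. Meanwhile, read liquid cultures of two million conidia per milliliter every 15 minutes for about 20 hours. Subtract matched blanks and starting absorbance. Report lag delay, which is treated minus untreated time to detectable growth, separately from inhibition, which is 1 − treated/untreated endpoint absorbance.
6. Derive cutoffs from the spread among wild-type replicates. Eliminate a strain only if neither format shows reproducible sensitivity on any measure.
7. Complement each hit in the format that exposed it, and count germination at four and six hours. Try constitutive expression to see whether the gene can raise tolerance. Retest on your hydrolysate, since tolerance shifts with carbon source.

The evidence that wells miss sensitive strains is narrow, and agar may miss some too. Comparing your two hit lists will show how much each contributes.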